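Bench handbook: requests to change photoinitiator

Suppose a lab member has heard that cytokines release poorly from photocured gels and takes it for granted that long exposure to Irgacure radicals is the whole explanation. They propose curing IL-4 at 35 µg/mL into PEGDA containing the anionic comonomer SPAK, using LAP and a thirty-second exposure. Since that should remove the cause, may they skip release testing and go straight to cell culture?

The IL-4 will still be present while radicals build the network. LAP is also a radical initiator, and even concentrated lysozyme printed into SPAK–PEGDA with LAP and brief exposures emerges with about half its activity or less.

Radical damage probably does help explain why dilute IL-4 and TGF-β1 give under 2% detectable release into PBS from 4 kDa PEGDA cured with Irgacure 2959. However, tethering or trapping may contribute too. Qualify the change as follows.

1. Make a few LAP gels with 35 µg/mL IL-4, and measure both release and cell activity. Use IL-4 itself, because concentrated lysozyme can leave 575 Da PEGDA completely without predicting cytokine recovery.
2. Split an IL-4 solution into untreated, light-only, dark LAP and illuminated LAP portions. A fall in the last alone implicates the cure. Preserved signal does not show that IL-4 can leave a gel.
3. Process a dilute IL-4 standard with the same buffer, tubes and storage, because changing initiator cannot repair handling losses.
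4. If the cure or network is implicated, first try adding IL-4 to finished gels, copying the whole procedure before varying it. Cure protein-free 100 µL gels of 10% w/v 4 kDa PEGDA with 0.5% Irgacure 2959 for ten minutes at 365 nm. For prolonged delivery include 5% w/v SPAK, which keeps declining levels above 1 ng/mL for roughly ten weeks instead of three.
5. Wash each in 5 mL PBS at 37 °C for five days to clear leftover reagents, then sterilise.
6. Load each in 500 µL of 2.2 µg/mL IL-4 at 37 °C for 24 hours, so the protein enters after curing ends.
7. Place soaked and LAP cured-in gels separately in 2 mL medium with 10% fetal bovine serum, exchanged at every sampling. Matching the medium keeps its effect from being credited to loading order.

Do not waive the pilot. Accept the LAP shortcut only if those gels release enough active IL-4.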